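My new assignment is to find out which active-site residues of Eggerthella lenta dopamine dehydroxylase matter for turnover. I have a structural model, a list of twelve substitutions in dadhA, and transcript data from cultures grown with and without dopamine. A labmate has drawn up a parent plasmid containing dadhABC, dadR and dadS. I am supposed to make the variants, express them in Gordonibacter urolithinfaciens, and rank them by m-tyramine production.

The ranking means nothing unless the parent is active, and this parent will be inactive in Gordonibacter. Every substitution would read as zero, as would the wild type. The plasmid lacks five required genes, which encode a helicase-domain protein (dadhD), a hypothetical protein (dadhE), a TorD-like chaperone (dadhF) and two membrane ferredoxins (dadhG and dadhH). Picking out the plausible maturation factors would still leave me without the first two.

I will therefore redraw the parent to span everything dopamine induces at the locus, giving dadhA–I plus dadR and dadS. Mutagenesis can wait until LC–MS/MS shows that this construct makes m-tyramine and the empty vector does not.

A smaller plasmid would be easier to mutate, but dadhC, dadhI and dadS are only known to be dispensable singly. I would have to test their combined removal, so I will leave them in.

Then I will make all twelve variants in that same background and measure both product and DadhA abundance, so that I do not mistake an unstable protein for a catalytic defect.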